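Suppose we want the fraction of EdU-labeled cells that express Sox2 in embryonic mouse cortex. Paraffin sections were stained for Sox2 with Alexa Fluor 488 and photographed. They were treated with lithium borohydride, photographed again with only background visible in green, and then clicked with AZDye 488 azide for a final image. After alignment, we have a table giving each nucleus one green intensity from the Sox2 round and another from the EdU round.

Each image records background, new stain and whatever survives from earlier rounds. Clicked AZDye 488 survives borohydride, so a green marker imaged after the click would give background + marker + EdU, making labeled nuclei falsely positive.

Here, Sox2 was photographed before the click, so its EdU term is zero. The antibody signal then bleached to background, leaving nothing to contaminate the final image, and earlier borohydride does not noticeably impair clicking. Each column therefore measures its own stain. Threshold both normally and calculate the fraction as (nuclei positive for both) / (all EdU-positive nuclei).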